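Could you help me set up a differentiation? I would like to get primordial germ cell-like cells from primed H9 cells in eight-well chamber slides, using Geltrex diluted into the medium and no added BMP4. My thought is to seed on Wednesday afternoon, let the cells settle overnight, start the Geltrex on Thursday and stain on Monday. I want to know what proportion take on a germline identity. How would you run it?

In these cultures, germ cell-like cells arise when amnion-like cells induce them in neighbouring stem cells. Both types are present by day 3 if Geltrex is added 2 hours after seeding. With a Thursday overlay, expect mostly epiblast-like cysts or amniotic tissue on Monday, without germ cell-like cells. The delay is a likely cause, though unproven, as the schedules also differ in scoring day and in how the matrix overlaps with ROCK inhibitor.

I would try the complete early schedule first, keeping yours beside it.

1. On Wednesday, seed all chambers from one suspension at 30,000 cells/cm² on 1% Geltrex, in mTeSR with 10 µM Y-27632.
2. Two hours later, switch half to medium with 4% (v/v) Geltrex, retaining the Y-27632.
3. From 24 hours, feed every chamber daily with 4% Geltrex medium lacking Y-27632.
4. Fix slides on Saturday and Monday, and divide the number of cells co-expressing TFAP2C, NANOG and SOX17 by the total.

Expect a few percent in Saturday's early chambers. If early chambers clearly lead on both days, adopt that schedule.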